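A spider left for years in 95% ethanol at room temperature can still yield thousands of coding sequences from its RNA. Dehydration probably slows decay, and overlapping fragments are enough to assemble a gene. More generally, a specimen can be badly treated and still retain the small part that an instrument detects.

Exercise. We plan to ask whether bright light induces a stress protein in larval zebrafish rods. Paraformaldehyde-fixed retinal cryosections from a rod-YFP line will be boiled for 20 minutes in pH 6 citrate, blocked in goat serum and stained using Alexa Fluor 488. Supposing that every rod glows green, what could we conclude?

Solution. Crediting the antibody assumes that harsh handling has removed a signal already in the specimen, yet detectable features often outlast such handling. Boiling corresponds to the years on the shelf, and YFP to the RNA. Here survival is unwelcome, because YFP appears in the 488 channel and could make unstressed rods look stressed.

Expression in rods is therefore undetermined. Boiling that quenches GFP can leave rod YFP bright enough to explain the whole signal. The reason is unknown and laboratories' results differ, so image unstained sections before and after boiling, at the staining exposure, beside a boiled non-transgenic sibling. Unless YFP falls to background, detect the stress protein in far-red, and accept only signal that disappears when the primary is omitted in the same line.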